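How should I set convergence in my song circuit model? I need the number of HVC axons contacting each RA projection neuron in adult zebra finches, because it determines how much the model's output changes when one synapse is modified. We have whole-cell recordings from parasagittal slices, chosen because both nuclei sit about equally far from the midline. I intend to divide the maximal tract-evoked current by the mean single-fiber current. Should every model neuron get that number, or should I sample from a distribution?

Best answer: Check the number first, because it is probably too low. Axons can leave the plane that contains both nuclei, and severed ones add nothing to your maximal current. In pilot birds, cut one hemisphere flat and glue the other, medial face down and dorsal edge downhill, to a ramp of about 26°. Prefer the plane giving larger maximal currents with similar single-fiber currents. This check matters because the angle rests on thin evidence. Take your distribution from the better plane, treat it as a lower bound, and simulate higher convergence too.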